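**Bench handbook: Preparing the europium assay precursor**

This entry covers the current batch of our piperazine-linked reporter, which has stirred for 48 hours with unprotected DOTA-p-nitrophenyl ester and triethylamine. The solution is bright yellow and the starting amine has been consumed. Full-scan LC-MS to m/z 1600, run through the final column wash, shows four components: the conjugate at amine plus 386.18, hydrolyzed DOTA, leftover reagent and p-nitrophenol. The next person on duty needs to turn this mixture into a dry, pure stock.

1. **Record that the conjugate appears at a single mass.** This reagent sometimes leaves one to three extra nitrophenyl groups on the chelator, giving later peaks at increments of 121.02. Such batches need about 3 hours at 70 °C to recover that material. The complete scan shows none here.
2. **Proceed without heating.** There are no adducts to convert. Yellow color and free p-nitrophenol are expected, because both coupling and reagent hydrolysis release it.
3. **Evaporate the solvent, then dissolve the residue in the starting mobile phase and filter it.** Strong injection solvent distorts peaks, and particles block the column.
4. **Separate on C18 with water/acetonitrile containing 0.1% TFA.** Follow 317 nm as well, because it locates the p-nitrophenol that must stay out of the product.
5. **Freeze-dry the fractions that reach 95% purity and lack metal complexes.** Stray metals occupy the site needed for europium.
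6. **Save the trace with the reagent lot number.** Adduct levels may vary between lots, so the next batch needs its own check.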